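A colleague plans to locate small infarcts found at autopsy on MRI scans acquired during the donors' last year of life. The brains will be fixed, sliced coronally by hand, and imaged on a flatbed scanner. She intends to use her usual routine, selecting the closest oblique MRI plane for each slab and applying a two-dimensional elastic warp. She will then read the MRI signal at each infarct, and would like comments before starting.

The routine needs a further stage. Hand-cut faces of fixed brain generally match curved surfaces in postmortem MRI, and a two-dimensional warp cannot retrieve anatomy from another depth. She could obtain a convincing outline while reading signal from tissue in front of an infarct.

She should use her result to initialize a joint optimization of in-plane and through-plane displacements, at about 32 evenly spread control points. The bounds should accommodate depth shifts of 6.5 mm, which sometimes occur, with room to spare.

Performance against scans from living people isn't established. She should therefore compare gray-white overlays before and after this stage, in both hemispheres and at the midline, and inspect the Jacobian for implausible stretching.

If local mismatches survive, she can try registering with each hemisphere's 3D mask, blending smoothly and inspecting again. That option rests on very little, assessed by eye. If it doesn't help, she should revisit initialization and bounds.

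I recommend adding the joint stage and reading infarct signal from fits that pass these checks.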